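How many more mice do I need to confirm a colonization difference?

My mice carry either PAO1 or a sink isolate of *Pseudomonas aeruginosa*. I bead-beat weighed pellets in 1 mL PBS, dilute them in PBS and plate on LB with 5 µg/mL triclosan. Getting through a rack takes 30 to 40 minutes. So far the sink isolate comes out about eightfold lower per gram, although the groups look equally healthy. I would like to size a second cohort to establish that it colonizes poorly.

**Best answer:** First, plate fresh samples on Vogel–Bonner minimal (VBM) agar without triclosan. After that long in PBS, living *P. aeruginosa* can fail to grow on LB-triclosan. Some strains are barely affected, while others can read tenfold low or worse in feces. More mice would only make such a bias look more convincing. VBM selects through metabolism and avoids the troublesome combination.

Dilute each homogenate serially, 20 µL into 180 µL, and plate several dilutions. CFU/g equals colonies × dilution factor × homogenate mL ÷ (plated mL × pellet grams). Counts should drop about tenfold per step, and feces from uninoculated mice should give no interfering growth.

Evidence in mice is thin, so verify recovery yourself. Hold three independent cultures of each strain in PBS for your usual time, then check that VBM and plain LB counts agree. Using cool LB for all processing is an alternative that keeps triclosan plates, but it needs validating for feces.

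Don't rescale the old numbers, since the loss appears to vary with plating density. Size your cohort from the new counts.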